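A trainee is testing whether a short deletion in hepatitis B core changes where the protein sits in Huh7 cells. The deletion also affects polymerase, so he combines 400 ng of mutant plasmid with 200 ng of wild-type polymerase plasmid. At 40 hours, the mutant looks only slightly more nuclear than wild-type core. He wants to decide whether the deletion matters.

Question 1: Why might he be underestimating the effect?

Answer: Added polymerase tends to hold core in the cytoplasm, and his 1:2 ratio is generous.

Question 2: How should he redistribute his 600 ng?

Answer: Polymerase should start below one-fifth of the core plasmid mass, for example 75 ng with 525 ng. This is a rough guide, so he should also test without polymerase.

Question 3: What makes the comparison fair?

Answer: He needs wild type with matching dose, timing, antibody and expression, because it too can be nuclear early or at low levels.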